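A detector cannot separate a target from anything else that shares its wavelengths. My reading today concerned lamp-lit brain slices, where recordings with the reputedly stable voltage indicator Archon1 fade surprisingly fast. Possibly the tissue's own glow is what fades, since the lamp excites the indicator weakly and the average includes both.

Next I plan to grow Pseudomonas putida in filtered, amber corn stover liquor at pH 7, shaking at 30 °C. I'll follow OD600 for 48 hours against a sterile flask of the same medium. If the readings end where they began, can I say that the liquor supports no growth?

I too would have a weak signal on top of a background that may move. Cells are my indicator, and amber solutes are my tissue. If the bacteria remove colour, I would undercount them and might reject a usable feedstock. Unlabelled slices can reveal fading caused by light, but a sterile flask cannot reveal fading caused by cells.

Clostridium thermocellum can lighten poplar hydrolysate enough to give negative readings. For my organism that is only a suspicion, so I'll spin a sample from each flask at every time point, including zero, and promptly subtract its supernatant's OD from the whole culture's, both read against water. Supernatants that match the sterile flask throughout would clear my usual blank. I'll confirm any flat result by cell counts.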